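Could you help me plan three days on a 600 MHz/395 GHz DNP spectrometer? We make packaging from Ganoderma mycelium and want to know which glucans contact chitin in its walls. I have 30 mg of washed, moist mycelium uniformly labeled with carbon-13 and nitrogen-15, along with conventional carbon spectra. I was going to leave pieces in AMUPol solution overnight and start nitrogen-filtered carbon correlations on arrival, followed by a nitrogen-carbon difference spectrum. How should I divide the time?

Replace the overnight soak with grinding in the radical solution, because your whole schedule depends on it. Soaked mycelium can give no enhancement, probably because the radical stays too far from the dense, partly hydrophobic wall polymers. Grinding can give roughly 30-fold. Averaging time scales with the inverse square of sensitivity, so losing that gain would turn one hour into about 900.

1. Prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume).

2. Put about 5 mg of mycelium in a small mortar with 50 µL of solution and grind thoroughly for 10–15 minutes. Brief kneading is no substitute. If your cells are fresh, they might reduce the radical, so wash them well and grind cold before considering a shorter grind.

3. Because you care about native contacts, compare conventional spectra of ground and unground material under matching conditions.

4. Pack about 3 mg, still well hydrated, into a 3.2 mm sapphire rotor and cool it to about 100 K.

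5. Acquire otherwise identical carbon cross-polarization spectra with microwaves on and off. Calculate ε = I(on)/I(off) at 99–105 ppm and measure the buildup time there. Enhanced glycerol does not establish that the wall is polarized.

6. Look for ε near 30 and buildup in 3–5 seconds. Regrind if wall enhancement is poor, especially with slow buildup or well-enhanced solvent. If the solvent is unenhanced too, check the radical and microwaves.

7. Fix the schedule only after this test. Provisionally allow several hours for the nitrogen-filtered correlation and about a day for the difference spectrum, leaving the remainder for repeats.

These targets rest on limited evidence and may differ for Ganoderma, so let your measured sensitivity decide. Until the wall is demonstrably polarized, a missing cross peak tells you nothing about whether chitin touches a glucan.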